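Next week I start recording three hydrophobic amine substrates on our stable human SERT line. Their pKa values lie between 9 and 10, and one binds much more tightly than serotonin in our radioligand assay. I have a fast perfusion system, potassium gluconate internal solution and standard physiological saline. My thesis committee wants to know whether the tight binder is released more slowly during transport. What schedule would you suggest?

On day one, replace your saline with a pH 5.5 MES bath, keeping the internal solution at pH 7.2. This limits entry of uncharged amine, which otherwise inhibits from inside. Confirm a serotonin Km of approximately 1 µM.

Next, obtain each Km from 5-second exposures at −60 mV, scaling responses to 10 µM serotonin in the same cell.

Spend most of the week on decays. Even in acid, amine escaping the cell can rebind during a buffer wash and imitate slow release. Therefore, go directly from five to ten times Km into 100 µM cocaine at pH 5.5, exchanging within 100 ms. Include serotonin and fit single exponentials.

Your tight binder could end up matching serotonin at about 3 s⁻¹, meaning only that release keeps pace with the transporter's return. Claim slow release or a slow conformational step only if it still lags in blocker, whatever its affinity.

Finally, because this approach has worked unevenly across labs, check it against buffer washes and at tenfold higher substrate, watching for slowing from continued permeation.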